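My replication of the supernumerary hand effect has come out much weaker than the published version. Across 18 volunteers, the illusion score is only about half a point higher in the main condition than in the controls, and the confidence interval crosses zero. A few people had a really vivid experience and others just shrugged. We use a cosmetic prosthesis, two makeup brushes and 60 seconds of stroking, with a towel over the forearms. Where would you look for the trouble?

I would look first at what goes into the score. With the real hand visible, people can feel touch on the prosthesis without owning it, and items about losing their own hand may barely move. Plot each item against each control separately, since pooling can hide a clear synchronous versus asynchronous difference. If one control is a wrong-sided hand, judge it on ownership items alone, because the feeling of touch on both hands may stay high even when that control works.

Then check these, in order:

- Placement may be weakening the illusion. Use a prosthesis of the same side, parallel to the real hand and about 10 to 15 cm away. The towel should hide the stump and run up to the shoulder, leaving both hands visible.
- Brushing may be inconsistent. Film a session and match onset, direction and finger, at roughly one stroke per second. Keep participants still and looking at the prosthesis, and try 90 to 120 seconds for slow responders.
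- Controls may be too convincing. Asynchronous strokes should never overlap, and condition order should be counterbalanced.

Low ratings in the main condition point to induction, while high ownership ratings everywhere point to the controls or suggestion.

There may also be little wrong. Vivid responders and shruggers are normal, and 18 people gives 80% power only for standardised paired effects around 0.7. Check whether your interval includes the published effect.

Pilot with six new volunteers, adding the classic hidden-hand illusion as a positive control. If that fails too, work on technique. Otherwise, plan for 35 to 50 people and keep nonresponders in the analysis.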